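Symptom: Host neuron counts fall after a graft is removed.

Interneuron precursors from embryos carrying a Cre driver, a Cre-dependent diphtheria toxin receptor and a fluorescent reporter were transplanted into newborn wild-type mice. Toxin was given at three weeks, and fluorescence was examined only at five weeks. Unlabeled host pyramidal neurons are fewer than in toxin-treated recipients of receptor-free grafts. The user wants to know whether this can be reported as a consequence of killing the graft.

Report the loss as secondary to graft ablation, using 100 × ablated count / control count from matched strips, with one value per mouse. Unlabeled neurons can be direct casualties when they carry the receptor allele, because cells that recombined early may lose visible fluorescence by the endpoint. That situation calls for a reporter map at the dosing age and daily death staining. These hosts are wild type, however, so their neurons have no receptor transgene to activate. Your existing controls cover surgery and nonspecific toxicity, and the usual comparison stands.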